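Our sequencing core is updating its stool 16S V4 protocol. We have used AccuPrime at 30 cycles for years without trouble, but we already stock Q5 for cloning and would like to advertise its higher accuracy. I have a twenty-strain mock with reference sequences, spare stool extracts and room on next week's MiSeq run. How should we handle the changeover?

Keep AccuPrime until you have measured chimera formation with both enzymes. Q5 misincorporates fewer bases, but denoising largely erases that advantage. Chimeras come from incomplete products priming on related templates, and many survive filtering. Switching could take you from around one chimeric read in a hundred to nearly one in ten, although that expectation has a narrow basis and needs checking under your conditions.

For next week's run, amplify the mock and several stools with each enzyme at 22, 26 and 30 cycles, noting yields. Enumerate all two-parent chimeras of the mock references, and flag mock reads that fit a chimera at least three bases better than any single reference. Report 100 times flagged reads over total reads.

Next, score raw and denoised base errors in the remainder. Check what share of flagged reads your production caller detects, since a low removal rate may reflect insensitivity.

Switch only if chimeras, denoised errors and yield together justify it. Adopt the lowest cycle number giving sufficient library, and reset your quality baseline after any change.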